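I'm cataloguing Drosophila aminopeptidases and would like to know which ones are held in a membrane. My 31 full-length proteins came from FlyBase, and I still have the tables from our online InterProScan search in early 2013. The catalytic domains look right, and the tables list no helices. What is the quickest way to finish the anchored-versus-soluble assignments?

Submit your FASTA file straight to TMHMM, adding SignalP to help distinguish signal peptides from anchors, and base the assignments on those results. Keep the old tables for domains.

FlyBase proteins are often identical to UniProt entries, and in 2013 such queries could come back from InterProScan with their helices unreported, apparently owing to a licence restriction. Your blanks therefore say nothing yet about solubility. The evidence is informal, so before trusting another InterProScan run, try a known UniProt membrane protein with and without one substitution. Helices appearing only after the edit reveal the fault.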